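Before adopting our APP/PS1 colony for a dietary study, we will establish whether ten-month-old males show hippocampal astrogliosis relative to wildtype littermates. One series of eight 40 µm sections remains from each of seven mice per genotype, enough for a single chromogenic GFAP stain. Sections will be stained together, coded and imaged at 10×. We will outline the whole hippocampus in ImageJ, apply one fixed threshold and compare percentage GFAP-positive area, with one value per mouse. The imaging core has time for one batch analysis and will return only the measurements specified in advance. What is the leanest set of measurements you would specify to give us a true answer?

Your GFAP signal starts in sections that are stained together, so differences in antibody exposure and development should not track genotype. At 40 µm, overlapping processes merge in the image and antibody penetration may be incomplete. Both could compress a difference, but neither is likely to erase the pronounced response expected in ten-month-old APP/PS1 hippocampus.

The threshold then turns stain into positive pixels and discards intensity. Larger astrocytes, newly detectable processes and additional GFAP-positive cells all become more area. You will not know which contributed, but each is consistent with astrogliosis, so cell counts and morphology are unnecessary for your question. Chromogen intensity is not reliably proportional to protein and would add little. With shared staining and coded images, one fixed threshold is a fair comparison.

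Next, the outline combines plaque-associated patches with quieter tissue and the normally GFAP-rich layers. The assumption up to here has been that plaques add GFAP to an otherwise unchanged background. If astrocytes away from plaques instead stain less, the outline sums a gain and a loss, and a hippocampus full of reactive patches could score no higher than wildtype. What would still distinguish it? Its stain would be gathered into large continuous clumps, which Analyze Particles can extract from the mask you already have.

Which way the total moves cannot be reasoned out beforehand. Experiments in amyloid models indicate that it usually rises but can fall despite clear focal gliosis. Results are mixed across laboratories and the fall rests on little evidence, so your own sections must decide.

Ask for total percentage area and percentage area in large clusters, pooling sections within each mouse, for the hippocampus overall and for dentate gyrus, CA and stratum lacunosum-moleculare. Try 1400 µm² as the minimum cluster size, inspecting a few blinded overlays before locking it. Read increased clustered area as evidence of focal astrogliosis, whichever direction the total takes.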